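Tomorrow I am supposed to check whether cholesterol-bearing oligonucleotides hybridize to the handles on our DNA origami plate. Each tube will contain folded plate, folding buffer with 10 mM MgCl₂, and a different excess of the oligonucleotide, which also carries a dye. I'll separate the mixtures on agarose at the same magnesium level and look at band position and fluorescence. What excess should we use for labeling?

The key step is to run plain plate beside the titration and see where the dye signal in the plate band levels off. Should the magnesium worry me? It can make anchor-free origami adsorb to DOPC/DOPE vesicles, though labs disagree on that, and a vesicle assay would need its own anchor-free check. But my tubes hold only plate, oligonucleotide and buffer, so there is no membrane to adsorb to. The magnesium is simply protecting the fold. I'll run the usual gel and choose the smallest excess that reaches the plateau.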